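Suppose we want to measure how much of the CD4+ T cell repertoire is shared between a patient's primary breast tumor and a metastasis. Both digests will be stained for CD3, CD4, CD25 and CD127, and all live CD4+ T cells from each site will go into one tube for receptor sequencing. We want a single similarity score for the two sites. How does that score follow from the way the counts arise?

Each cell contributes its receptor, so a clone's frequency at a site is its count summed over all subsets, divided by the total. Subset labels matter when comparing regulatory with conventional cells in breast tumors, where CD25+CD127+ cells can share regulatory clones and raise overlap if called conventional. Here each site supplies one total CD4+ tube, and relabeling cells changes neither sum. With clone frequencies p and q at the two sites, the shared portion of each clone is min(p, q). Add these over clones and report Σmin(p, q) as usual.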